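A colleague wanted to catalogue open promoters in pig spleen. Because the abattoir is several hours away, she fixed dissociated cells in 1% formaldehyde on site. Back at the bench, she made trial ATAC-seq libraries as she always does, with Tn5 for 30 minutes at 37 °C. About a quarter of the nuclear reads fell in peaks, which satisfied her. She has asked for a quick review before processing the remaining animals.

The step to reconsider is the 37 °C incubation. It is right for native nuclei, which lose transcription start site (TSS) enrichment when tagmented hotter. Fixed nuclei respond the opposite way, gaining about half as much again at 55 °C. Her fraction of reads in peaks cannot reveal this, because it hardly moves with temperature.

For a promoter catalogue, she should prepare libraries this way.

1. Resuspend 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA.
2. Mix in 10 µL of 2× Nextera or Omni buffer, 0.2 µL of 1% digitonin, 0.2 µL of 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Avoid substituting THS buffer, which changes the profile.
3. Hold at 55 °C for 30 minutes in a thermocycler, unshaken.
4. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Reverse the crosslinks for 15 hours at 65 °C and 1,000 rpm, then purify.

Support for this comes from a single human cell line, so she should first split one spleen preparation between the two temperatures. For each half, she should divide the maximum aggregate coverage near TSSs by the coverage 2 kb away. She should read that score alongside the mitochondrial fraction and the fraction of nuclear reads in a pooled peak set, then inspect the promoters she cares about. The share of sub-nucleosomal fragments is not a dependable guide.

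The hotter reaction will probably cost a little enhancer coverage and yield more mitochondrial reads. Her minimum depth is the nuclear reads required divided by one minus the mitochondrial fraction, so a library that is half mitochondrial needs double the sequencing. If the pilot favours 55 °C, every animal should be processed that way, including those in her trial.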